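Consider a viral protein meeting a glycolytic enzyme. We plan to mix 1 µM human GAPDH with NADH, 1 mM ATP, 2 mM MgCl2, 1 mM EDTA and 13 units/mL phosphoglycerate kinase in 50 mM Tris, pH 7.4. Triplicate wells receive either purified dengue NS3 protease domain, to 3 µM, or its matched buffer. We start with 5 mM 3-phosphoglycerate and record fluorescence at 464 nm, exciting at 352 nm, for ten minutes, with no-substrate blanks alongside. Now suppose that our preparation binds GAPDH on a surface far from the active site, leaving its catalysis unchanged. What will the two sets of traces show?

Let's follow the signal. Phosphoglycerate kinase uses ATP to make 1,3-bisphosphoglycerate, and GAPDH reduces that while oxidizing NADH, so fluorescence falls. The EDTA leaves about 1 mM magnesium available, enough for the kinase.

Could adding protein slow things down by itself? At 3 µM, we have roughly 0.06 mg/mL of protease domain, far too little for crowding or viscosity to matter. Protein barely absorbs at 352 nm, and our no-substrate blanks would reveal an optical offset. Could NS3 attack the coupling system? Its ATPase activity belongs to the helicase domain, which we have left out, and the protease has very little activity without NS2B. Neither route should separate the traces appreciably.

We should also check the timescale. With a turnover of roughly tens per second, 1 µM fully active GAPDH could consume a typical 100–200 µM NADH in seconds to tens of seconds. That would not create a difference between wells, but we could miss much of the decline before the first reading.

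So we expect the NS3 and buffer traces to overlap within well-to-well scatter, both falling quickly to the same low plateau while the blanks stay high and nearly flat. Binding that leaves catalysis unchanged is invisible in this assay, so overlap would not argue against binding. To show that the rates really match, we should inject substrate in the reader or dilute GAPDH, probably to the low nanomolar range, until we can measure an initial slope.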